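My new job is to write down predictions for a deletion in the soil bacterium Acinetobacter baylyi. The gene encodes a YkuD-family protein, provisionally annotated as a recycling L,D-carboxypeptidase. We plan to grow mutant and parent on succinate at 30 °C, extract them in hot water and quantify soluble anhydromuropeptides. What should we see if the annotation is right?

I would expect more anhydro-tetrapeptide relative to anhydro-tripeptide. But that prediction concerns second-hand material, released from a polymer that other enzymes have already edited. If the editing changes, the released pieces change too, even when everything that handles them afterwards works normally.

The polymer is the sacculus, and one editor is the periplasmic L,D-transpeptidase that leaves tripeptide stems in it. In A. baumannii, deleting this enzyme also shifts fragments toward tetrapeptide. I suspect its relative behaves similarly, in which case we could see the predicted result and confirm a false annotation.

Since the shift fits both enzymes, I need predictions on which they disagree. A cytoplasmic carboxypeptidase mutant should accumulate UDP-MurNAc-tetrapeptide at the expense of the pentapeptide precursor, provided the Mpl ligase here accepts tetrapeptides. Its muramidase-digested wall should keep its 3-3 links, whereas a transpeptidase mutant should lose these and tripeptide stems, unless another enzyme covers for it. With ampG deleted from both strains to stop import, a cytoplasmic enzyme's effect on anhydro-tetrapeptide should vanish, while a periplasmic one's should persist. I'll request all three measurements, and expect directions rather than particular values.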